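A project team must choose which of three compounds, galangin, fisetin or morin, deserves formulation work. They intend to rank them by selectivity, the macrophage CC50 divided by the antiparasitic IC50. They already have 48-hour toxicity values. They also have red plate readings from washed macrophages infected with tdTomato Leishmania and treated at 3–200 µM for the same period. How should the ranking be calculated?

Each blank-corrected reading sums two sources of light: F(c) = kN(c) + B(c). Here N is parasite number at concentration c, k is brightness per parasite, and B is compound background. For these aglycones, B can become appreciable at tens of micromolar despite washing.

Vehicle wells give kN(0), so:

Apparent inhibition = true inhibition − 100 × B(c)/kN(0).

The IC50 is thus inflated or lost, and selectivity is understated. Because B differs among compounds, their ranking can change.

We therefore need a measurement without B, which counting provides. Stain matching slide cultures with Giemsa and examine 200–500 macrophages each. The index J = percent infected × mean amastigotes per infected macrophage equals parasites per hundred cells. Fit 100 × [1 − J(c)/J(0)], and rank by CC50 divided by this IC50. Ratios near or below 1 may reflect host injury, so possibly none will qualify.

Fluorescence holds only where B is negligible. That range is poorly established, so locate it with washed, uninfected cells at every dose. Any attempt to subtract B must first be verified against counts.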